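How often does a selective tool remove only what it was chosen to remove? I have been reading about Sec22b knockdown, used to interrupt traffic from the endoplasmic reticulum in dendritic cells. It can also strip out endosomes containing the peptide-trimming enzyme IRAP, possibly by misrouting. Since IRAP supports antigen presentation, the interrupted traffic may explain less than it seems to.

Then there is BRAF R509H, a kinase mutant used to ask whether drugs act through dimers. Some inhibitors bind it less tightly, probably because the altered surface communicates with their pocket. Anyone who skips the binding measurement can overrate the need for dimers.

What I take from both is that functions are physically entangled, and the one supposedly left alone needs its own measurement. Now to my next job.

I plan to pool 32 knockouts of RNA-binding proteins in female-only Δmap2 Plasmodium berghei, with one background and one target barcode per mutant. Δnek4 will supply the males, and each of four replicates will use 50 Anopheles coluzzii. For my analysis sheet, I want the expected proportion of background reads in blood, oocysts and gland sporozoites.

Writing 50% in every column would assume that my own tool is perfectly selective. Male sterility is my intended effect, while performance after fertilization is my equivalent of the endosomes or drug binding. If that suffers, background reads could dwindle, raising every target's apparent frequency, and interactions could pass for target phenotypes.

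My reading only tells me where to look. What is known of Δmap2 itself is that the share sits tightly at 50% in blood, then drops and varies widely at both mosquito stages. Impaired sporozoite development is suspected but unproven, and I can't borrow a numerical correction.

Unlike the BRAF workers, I need no separate assay, because the barcode already reports on the line. I will start with Δhap2 instead and pilot it, sampling the blood fed, day 12 midguts and day 21 glands. I will plot background reads over background plus target reads for each replicate, and replace the line if the mosquito points sag or spread well beyond the blood points.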